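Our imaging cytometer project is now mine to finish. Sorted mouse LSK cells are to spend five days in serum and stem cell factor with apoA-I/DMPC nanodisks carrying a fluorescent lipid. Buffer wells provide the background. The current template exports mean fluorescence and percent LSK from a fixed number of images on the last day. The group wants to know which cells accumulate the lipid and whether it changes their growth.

First, I will add wells with empty disks and count the cells in every condition. The carrier alone can raise total and absolute LSK numbers in cultures like these. With buffer as my only reference, I could attribute that growth to the fluorescent lipid. I could also mistake label diluted by extra divisions for poor uptake.

My instinct was that an HDL-like particle would slow things down. That expectation comes largely from mutant or fat-fed mice and LDL-stimulated cells, though, and ours are neither. Adding a β-catenin channel would not clear the carrier, since expansion can happen without detectable stabilization.

The rest of my plan follows from this.

1. I will divide each sort among buffer, empty disks and labeled disks. Both disk groups will have matching phospholipid composition, lipid dose and apoA-I dose. All groups will share a feeding schedule and residual detergent level.
2. I will run several empty-disk doses for all five days, because a brief check could miss a growth effect.
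3. I will take viable counts per well before staining, as a fixed number of images cannot tell me the yield. Multiplying each count by the LSK fraction of viable cells gives LSK number, and I will report both counts.
4. Within each sort, I will calculate empty/buffer for the carrier effect and labeled/empty for the added lipid effect. Comparisons across independent sorts will be paired.
5. I will image an early sample, a few hours in, before much division has occurred. At both times I will report background-corrected fluorescence per cell within each gate, since a pooled mean can shift as the population changes.

I should tell the group that the carrier effect is thinly documented and unexplained, so our titration will decide whether it applies here. I will also describe these cells only as phenotypic LSK cells, because we are not transplanting them.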